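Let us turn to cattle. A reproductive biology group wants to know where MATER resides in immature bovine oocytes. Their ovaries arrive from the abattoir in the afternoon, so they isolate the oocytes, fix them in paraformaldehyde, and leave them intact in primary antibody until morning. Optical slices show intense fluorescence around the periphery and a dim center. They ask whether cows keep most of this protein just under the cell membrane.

Images like these can arise in three ways. The protein may really be peripheral, antibody may fail to reach the center, or the pattern may develop after fixation. That last possibility is easily missed. In paraformaldehyde-fixed mouse oocytes, the lattice proteins MATER and PADI6 can acquire a false rim overnight, even in plain buffer. Incubating longer to reach the center then backfires.

So the group should first stain fresh oocytes on the day of fixation, giving primary and secondary one hour each at room temperature. They should also hold some of that batch in buffer overnight and then stain it identically. For each cell, they take an unsaturated slice through the equator and divide average cortical brightness by average interior brightness, excluding the nucleus. A higher value after waiting exposes an artifact. Any rim in the promptly stained cells needs confirmation in physical sections, which remove the penetration barrier.

Run that comparison yourselves before trusting either schedule. The mouse evidence is slim and varies among laboratories, and bovine oocytes may tolerate or need longer staining.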